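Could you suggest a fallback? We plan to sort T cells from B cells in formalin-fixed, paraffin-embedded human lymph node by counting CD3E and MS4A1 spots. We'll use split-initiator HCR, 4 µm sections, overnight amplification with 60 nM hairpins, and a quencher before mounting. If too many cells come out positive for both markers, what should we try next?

I would look first at how much amplifying reagent sits on the tissue, and for how long. When far more is supplied than the targets use, the remainder has hours to generate signal elsewhere.

Your hairpins can do this overnight, probably by sticking or by forming chains with no initiator. Stray CD3E spots would then land on B cells, and MS4A1 spots on T cells, creating apparent double positives. Crowded cell outlines can also do that, but they can't put spots on a section given no probes.

Try cutting each hairpin to 6 nM while keeping 12 to 16 hours of amplification. A shorter reaction would cost brightness that you need against the tissue's autofluorescence. For five slides, use 1 µL of each of your four 3 µM hairpins, separately heated and cooled, in 496 µL of buffer.

The lower dose reportedly reduces background while leaving countable spots, but the size of the benefit is unmeasured. Run neighbouring sections at 6, 20 and 60 nM, with and without probes, and take the lowest that still detects follicular B cells and paracortical T cells.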